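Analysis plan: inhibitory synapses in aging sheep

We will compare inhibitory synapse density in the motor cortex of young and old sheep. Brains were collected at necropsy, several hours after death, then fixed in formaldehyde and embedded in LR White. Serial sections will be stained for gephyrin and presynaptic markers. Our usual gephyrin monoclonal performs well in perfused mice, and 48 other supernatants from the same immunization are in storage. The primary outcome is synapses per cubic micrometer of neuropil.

Counting will begin only after we have compared clones on the necropsy blocks themselves. A clone that is excellent in promptly fixed tissue can fail almost completely in postmortem material while its siblings still work, which would mimic synapse loss. Evidence for this is thin and concerns PSD-95 in human cortex, so we will test whether it applies here. Blots and conventional histology cannot settle the question.

1. We will try the stored siblings before altering processing, because weaker fixation can compromise other targets and resin removal damages ultrastructure.

2. To shorten the candidate list, we will transfect about half of a COS-1 culture with gephyrin and a marker. After three days, the cells will be pelleted, fixed and embedded like the brains.

3. We will stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and advance clones scoring at least 2. Perhaps half or slightly more should work on brain. Rejects will be kept, since a few may be usable.

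4. Cells do not model postmortem change, so the deciding test will be titration on serial 70 nm sections from several sheep of each age. We will co-label with synapsin and an independent gephyrin antibody. Acceptable puncta should usually span at least two sections, adjoin presynaptic labeling, and avoid nuclei and excitatory synapses. Autofluorescent lipofuscin will be excluded.

5. With synapses defined by the reference marker, we will rank clones on sensitivity (synapses detected divided by volume) and specificity (synapses detected divided by all of that clone's puncta).

6. One clone that does well on both measures will be used for every animal. Any decline with age must be reproduced with a second clone before we interpret it biologically.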